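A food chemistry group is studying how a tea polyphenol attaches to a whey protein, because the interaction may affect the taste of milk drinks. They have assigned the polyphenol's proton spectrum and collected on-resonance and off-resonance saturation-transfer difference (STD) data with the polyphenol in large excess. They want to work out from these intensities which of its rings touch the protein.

STD = (I_off − I_on)/I_off requires a visible peak. Binding shifts a proton's frequency by Δω radians per second, and fast exchange at rate k adds roughly pΔω²/(πk) of linewidth, where p is the bound fraction. Because the shift is squared, contacting protons can vanish despite small p, leaving normalization to favor the survivors.

Therefore, first overlay the unfiltered off-resonance spectrum on free polyphenol under matching conditions. If one ring broadens severely only with protein, abandon percentages. Report that ring as probably involved, its STD unmeasurable, alongside any rings showing clear STD.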